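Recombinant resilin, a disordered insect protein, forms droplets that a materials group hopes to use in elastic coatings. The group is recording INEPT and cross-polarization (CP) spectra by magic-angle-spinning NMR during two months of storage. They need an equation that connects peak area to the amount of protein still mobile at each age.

Begin with how the signal is made. A mobile population N supplies proton magnetization proportional to N. During the total proton transfer delay tH, transverse relaxation leaves a fraction exp(−tH/T2H). During the carbon delay tC, a fraction exp(−tC/T2C) of the remainder survives. The INEPT area is therefore approximately

A = kN × exp(−tH/T2H − tC/T2C),

where k is constant for fixed acquisition conditions. Calling the exponential factor f gives

N(t)/N(0) = [A(t)/A(0)] × [f(0)/f(t)].

Reading area directly as amount assumes that f never changes. However, faster tumbling lengthens both relaxation times and raises f. If f doubled while N fell by a quarter, the area would grow by half. Since the homogeneous linewidth is 1/(πT2), the lines would also narrow. This is the probable reason that aging droplets can gain INEPT signal despite containing more solid.

CP comes from rigid protein, so it can plateau while f keeps increasing. The two signals thus require different curves, and the procedure follows.

1. Let the INEPT curve fall slightly and then rise.
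2. Collect both spectra from the moment of packing through two days, allowing for solid formed within hours.
3. Estimate each early slope independently, since neither signal counts protein with intermediate motion.
4. Measure beyond the CP plateau, assigning about 10% uncertainty across sessions.
5. Compare areas and widths, look for newly resolved J multiplets, and measure both T2 values at each age to calculate A/f.
6. Verify that droplets remain, and check supernatant gels from parallel samples for fragments or more intact protein. Proteolysis and dissolution can also raise f.
7. Account for geometry, since a bulk phase may give slower CP growth, almost no dip, and less rise.

The equation permits a rise without guaranteeing one. Experimental evidence is mixed, so check whether f actually changes in your material.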